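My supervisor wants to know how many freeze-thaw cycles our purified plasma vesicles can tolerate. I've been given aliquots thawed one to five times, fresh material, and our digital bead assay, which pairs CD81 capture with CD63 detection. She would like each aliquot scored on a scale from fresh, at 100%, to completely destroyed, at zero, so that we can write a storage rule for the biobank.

The whole scale hangs on its zero. If I made that with 15% Tween-20, it could read close to triple the fresh sample and turn the scale upside down. The detergent probably splits vesicles into several pieces that each still count.

My zero should come from sonication alone, for roughly 20 minutes. That figure has little data behind it, so I'll give cooled, matched portions of fresh material 0, 5, 10, 20 and 30 minutes and assay equal amounts with a blank. For each, I'll compute (treated − blank)/(untreated − blank) in average enzymes per bead, keeping the first time where it bottoms out near zero. Ideally, single-protein assays will confirm that both antigens survive.

Each thawed aliquot then scores 100 × (thawed − sonicated)/(fresh − sonicated).

I must label this as signal retained, since it cannot tell me the percentage intact. Freezing might also create fragments with both markers, so a steady or rising score could hide damage. The storage rule needs an independent integrity check too.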